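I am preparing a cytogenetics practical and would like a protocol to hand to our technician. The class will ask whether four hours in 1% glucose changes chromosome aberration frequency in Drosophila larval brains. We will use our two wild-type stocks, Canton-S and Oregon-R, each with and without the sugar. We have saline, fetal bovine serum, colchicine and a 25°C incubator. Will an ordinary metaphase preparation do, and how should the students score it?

Both of your stocks are wild type, so the ordinary preparation will do. Glucose interferes with colchicine arrest in pyridoxal kinase mutant brains, where a substantial share of dividing cells keep their spindles and tyrosine is added to reduce the problem. Wild-type brains lose their spindles even in 1% glucose, so your technician needs no extra supplement.

The preparation runs as follows.

1. Make 0.7% NaCl containing 10% fetal bovine serum. Split it into two portions, and add glucose to one at 10 mg/mL, which is 1%.
2. Label four dishes so that each stock has a glucose dish and a control dish. Put 2 mL of the appropriate medium in each.
3. Dissect at least eight larval brains per dish, with some spares for damaged squashes. Start the four-hour incubation at 25°C.
4. When 2.5 hours have passed, add colchicine directly to each dish to reach 10 µM. Colchicine is toxic, so the technician should handle this step with suitable protection.
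5. After another 90 minutes, carry out your usual hypotonic treatment and fixation, then squash and stain each brain separately.
6. Code the slides and share them among the students, aiming for a class total of 800 metaphases per group.
7. Have the students calculate 100 × aberrations / metaphases for each brain, then compare glucose with control within each stock.

Tell the class that most spreads will look normal. Wild-type brains generally have around one aberration in two hundred cells, with or without this glucose treatment, so many individual brains will score zero. A finding of little or no difference is expected and can be taken at face value. As with any metaphase preparation, ask the students to note anaphases as a routine check that the colchicine has worked.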